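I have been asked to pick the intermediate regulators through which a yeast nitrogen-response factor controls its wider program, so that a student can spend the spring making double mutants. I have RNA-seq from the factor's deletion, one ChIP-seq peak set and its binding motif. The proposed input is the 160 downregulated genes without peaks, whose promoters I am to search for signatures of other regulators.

Set aside the genes carrying the factor's own motif before searching for intermediates. ChIP can fail at occupied sites, so some of these 160 may need no intermediate, and the student could spend months testing a relay that does not exist.

I will scan every promoter, continuing past the transcription start. Matches become candidate direct targets, with nitrogen genes and motifs between −200 and +100 ranked first. That window comes from Hap2/3/5, where ChIP can lose roughly a third of sites. It may not transfer, so I will check how many independently established targets our peaks recover.

Next I will look for another good ChIP dataset. A promoter peak over the motif there makes a gene likely direct, while a second blank leaves it unresolved.

The regulator search will run first on genes with neither motif nor peak, then with the unresolved candidates added. Any intermediate whose support depends on those candidates must wait while we mutate the original factor's motif in a few of their promoters. If expression falls in wild type, with no further effect in the deletion, that supports direct control.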